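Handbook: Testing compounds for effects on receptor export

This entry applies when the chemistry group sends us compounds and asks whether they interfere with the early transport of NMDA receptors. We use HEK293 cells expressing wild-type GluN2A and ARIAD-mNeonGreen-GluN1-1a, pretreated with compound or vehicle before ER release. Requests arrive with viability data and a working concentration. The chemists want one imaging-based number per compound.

GM130 colocalization is the usual first choice, but expect no rise even with vehicle. GluN1/GluN2A surfaces without detectable Golgi buildup, whereas GluN1/GluN3A accumulates there.

1. Apply 1 µM ligand for 60 minutes to allow delivery. Keep ligand-free wells to reveal leakage.
2. Fix and immunostain mNeonGreen without detergent, so only surface receptors are labeled.
3. Divide background-corrected staining by native fluorescence to account for expression, and report relative to vehicle.
4. Verify both readouts once locally, because other groups' experience is mixed. Include GluN3A at 0 and 30 minutes to show that Golgi enrichment is detectable.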